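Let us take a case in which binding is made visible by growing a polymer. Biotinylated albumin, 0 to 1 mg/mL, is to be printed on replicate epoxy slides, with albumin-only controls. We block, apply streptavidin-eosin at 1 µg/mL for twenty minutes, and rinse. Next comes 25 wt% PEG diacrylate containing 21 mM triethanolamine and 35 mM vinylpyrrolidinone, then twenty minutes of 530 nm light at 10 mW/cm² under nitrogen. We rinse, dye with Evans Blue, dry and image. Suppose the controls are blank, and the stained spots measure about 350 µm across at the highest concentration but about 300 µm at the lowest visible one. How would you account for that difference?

Let's trace the blue back to its source. We see Evans Blue held in polymer, which forms where there is enough bound eosin to overcome inhibition and make a gel that survives rinsing. A spot's edge is therefore where the film becomes thick enough to see. If there were no specific binding, and dye or streptavidin simply stuck to printed protein, the albumin-only spots would stain too. They are blank, so we can attribute the colour to biotin-dependent labelling.

Could the polymer have grown sideways from the stronger spots? Radicals formed from triethanolamine can diffuse, so some overhang is possible. But we need an extra 25 µm on each side. Eosin is anchored in roughly a molecular layer, and chains that wander away become dilute, terminate and mostly rinse off unless they join the attached network. Growth should also extend upward about as far as outward, so we would need a gel tens of micrometres thick. As a rough estimate, these surface-initiated films are a fraction of a micrometre thick when dry, and perhaps a micrometre or so when swollen. That falls well short.

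Now let's look at the printing. A more concentrated protein drop can wet a wider area, and its margin carries more protein. For a roughly 300 µm drop, a change of about 17% in diameter is quite ordinary. Even with identical footprints, the sparse margin of a dilute spot can fall below the threshold for gelation or visibility, while that of a concentrated spot stays above it.

We would attribute the 50 µm mainly to a wider area carrying enough biotinylated albumin to give visible polymer, through drop spreading and the edge threshold, with little contribution from sideways growth. Fluorescent streptavidin on a replicate slide would separate those two contributions, and should show protein extending to about 350 µm in the strongest spots before any polymer is grown.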